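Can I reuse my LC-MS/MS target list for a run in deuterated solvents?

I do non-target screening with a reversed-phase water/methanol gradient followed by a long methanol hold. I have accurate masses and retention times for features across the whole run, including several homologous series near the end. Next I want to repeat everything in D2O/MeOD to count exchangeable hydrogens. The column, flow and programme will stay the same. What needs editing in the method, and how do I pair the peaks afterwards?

Most people change the masses and keep narrow windows around the old retention times, which can lose the surfactants in the hold. Compounds with a polar head and a long apolar tail may come out as much as about 10 min sooner in D2O/MeOD, compressed into sharper peaks around the end of the gradient. Your late series could be exactly that type.

I would edit the method in this order.

1. Label each target as a gradient or hold peak, and note its probable structure. Surfactants that elute earlier and have polar groups at both ends are not expected to jump.
2. Allow about ±0.4 min for the gradient group.
3. **For the entire hold group, acquire and match from about two minutes before the gradient ends until past the original retention time.** The first three minutes after the gradient are the likeliest place to find the surfactants. You still need the remainder for compounds that do not shift.
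4. For n hydrogens bound to O, N or S, raise the normal ion's m/z by (n+1) × 1.00628 for [M+D]⁺ or (n−1) × 1.00628 for [M−D]⁻. Set isolation to about 1 m/z. Do not mistake carbon-13 for one deuterium, since it falls only 0.0029 Da lower.
5. Trigger MS/MS from an inclusion list. Budget for roughly half the usual signal and the loss of some weak anions, even though compressed peaks can be taller.
6. Inject standards in both solvent systems, making sure some are late surfactants. Plot the paired times and trim the two groups' windows independently.
7. Check pairings using exact mass, related fragments and orderly movement within each series. Collision-cell exchange can put deuterium on fragments of a precursor that has none.

When something appears to have vanished, extract its mass from the earlier full scans before extending the hold.

Don't skip the standards. The cause is unsettled, and the evidence is mostly for anionic surfactants on a single column type. If you instead add the deuterium after the column, this shift does not apply.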